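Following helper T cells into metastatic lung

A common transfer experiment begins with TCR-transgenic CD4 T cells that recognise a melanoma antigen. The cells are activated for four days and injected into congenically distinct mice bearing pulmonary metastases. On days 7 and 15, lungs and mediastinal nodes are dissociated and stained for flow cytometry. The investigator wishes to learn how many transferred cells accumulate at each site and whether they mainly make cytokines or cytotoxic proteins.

A population that expressed CD4 at injection need not be uniformly CD4-positive at recovery. Within a week, a large fraction may lack it, particularly in tumour-bearing lung. These cells tend to express more granzyme, kill more effectively and co-produce IFN-γ and TNF-α less frequently. A conventional CD4 gate consequently underestimates accumulation and cytotoxicity while exaggerating polyfunctionality.

The remedy lies in the order of gating. Select live singlets from unenriched tissue, then the donor congenic marker, with untransferred tumour-bearing animals defining background. Derive counts and overall function from this population. Subdivide by CD4 last, and report each subset too. Subset proportions should come from unstimulated samples, since restimulation can lower CD4.

If a fraction f lacks CD4, the true total is the CD4-positive count divided by (1 − f). Were f one third, the total would be 50% above the conventional count. Each site and day needs its own value.

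These observations rest on one transgenic specificity and may not apply to endogenous or human cells. In a new model, verify the negative subset by TCRβ staining, exclusion of other lineages and peptide responsiveness.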